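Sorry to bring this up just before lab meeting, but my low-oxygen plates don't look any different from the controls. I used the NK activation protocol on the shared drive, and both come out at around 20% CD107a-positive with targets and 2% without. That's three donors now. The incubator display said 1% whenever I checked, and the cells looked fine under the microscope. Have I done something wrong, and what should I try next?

Nothing here suggests you did anything wrong. Getting 20% with targets and 2% without means the assay works, and CD107a often changes little in hypoxia. I haven't seen the shared protocol, but I would check these in order:

- The exposure may be too short. Medium takes hours to equilibrate, so a four-hour assay alone may show nothing. Try 72 hours at 1% beforehand.
- The culture may be too old, or the preparation less sensitive. With low-dose IL-15 and K562 targets, whole PBMCs can show a CD107a drop on day 3 that is gone by day 7, even though killing stays impaired. Enriched NK cells may show little drop on either day.
- The cells may be reoxygenating during setup. Equilibrate medium overnight, work quickly, keep the target incubation at 1% and minimize door opening.
- Strong cytokine support may mask the effect. If you use IL-2 or IL-15, compare your dose with a lower one, such as 1 ng/mL IL-15, and check viability.
- CD107a may be missing a real defect. Add granzyme B staining and a target killing assay with matched live NK numbers.
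- The display may be wrong. Check it with an independent oxygen meter.

Next, I would take one donor and compare your current protocol with 72 hours of preconditioning as whole PBMCs, measuring both CD107a and killing. If oxygen is verified and both still match the controls, you may have a real negative result.

For lab meeting, you can say: "The assay works, and three donors show no CD107a difference under these conditions. Next I'll verify the oxygen and test a three-day exposure and killing."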